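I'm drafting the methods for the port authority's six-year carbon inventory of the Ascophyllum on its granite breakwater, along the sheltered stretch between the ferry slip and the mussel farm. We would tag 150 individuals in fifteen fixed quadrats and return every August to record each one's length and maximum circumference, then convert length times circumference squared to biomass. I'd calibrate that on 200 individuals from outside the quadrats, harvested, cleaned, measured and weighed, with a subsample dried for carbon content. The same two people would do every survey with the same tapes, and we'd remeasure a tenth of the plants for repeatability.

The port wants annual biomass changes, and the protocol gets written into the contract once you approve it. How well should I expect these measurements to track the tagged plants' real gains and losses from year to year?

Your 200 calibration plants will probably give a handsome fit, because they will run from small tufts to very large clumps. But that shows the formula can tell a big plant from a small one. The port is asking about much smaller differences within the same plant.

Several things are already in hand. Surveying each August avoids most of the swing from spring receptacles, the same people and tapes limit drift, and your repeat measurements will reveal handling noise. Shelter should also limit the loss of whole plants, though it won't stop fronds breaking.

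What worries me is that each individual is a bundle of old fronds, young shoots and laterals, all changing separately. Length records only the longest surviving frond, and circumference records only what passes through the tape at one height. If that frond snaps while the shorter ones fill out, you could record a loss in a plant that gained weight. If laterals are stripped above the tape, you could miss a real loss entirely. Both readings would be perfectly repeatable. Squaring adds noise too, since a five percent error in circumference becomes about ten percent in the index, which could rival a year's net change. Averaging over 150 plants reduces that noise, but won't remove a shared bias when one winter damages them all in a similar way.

That limits any tape method to fairly substantial changes in quadrat totals. But will everything inside the tape even be seaweed? Your calibration plants are cleaned, while the tagged ones live beside a mussel farm and may collect spat among their fronds. Ten percent of extra girth would read as about twenty percent more biomass, so a heavy settlement could pass for growth across the whole breakwater, and its disappearance for dieback. Remeasuring would give the same wrong answer. Mussels also bind shoots with byssus threads, so cleaning or separating them could break the plants you mean to follow.

I wouldn't approve maximum circumference for this site. Record length and the circumference around all shoots 2 to 3 cm above the holdfast, which you can reach without pulling the canopy apart. Build the calibration on those same measurements, taken before the 200 plants are cut and cleaned. Hold tape height and tension constant, and record mussel fouling at each visit. The fit will probably be weaker, but the years should be much more comparable.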